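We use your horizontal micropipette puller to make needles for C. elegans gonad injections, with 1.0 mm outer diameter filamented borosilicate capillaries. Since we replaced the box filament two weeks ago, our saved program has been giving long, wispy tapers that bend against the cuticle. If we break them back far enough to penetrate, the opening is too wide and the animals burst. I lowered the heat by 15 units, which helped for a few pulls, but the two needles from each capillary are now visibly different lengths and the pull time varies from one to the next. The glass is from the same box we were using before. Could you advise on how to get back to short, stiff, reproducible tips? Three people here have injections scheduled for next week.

Most likely the new filament heats differently from the old one and is also slightly misaligned or loose. Excess heat explains the wispy tapers, but unequal needles and variable pull times point to the mounting, so fix that first.

- With the puller off and cool, check that the filament screws are snug and the box is square, since poor contact makes heating erratic. Confirm that the size matches the old filament, as a wider one gives longer tapers.
- Clamp in a capillary and check that it passes through the centre of the box, both vertically and front to back.
- Centre the filament over the air jet, with the nozzle 2 to 3 mm below it. An offset here is the usual cause of unequal pairs.
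- Run a ramp test with your usual glass, then copy your program and set the heat to the new ramp value. Saved heat settings rarely carry over between filaments.

Next, pull five capillaries, keeping left and right needles separate and noting the times. If one side is consistently longer, nudge the filament along the axis of the glass until they match. If times still vary by more than about 10%, check that the glass isn't slipping in its clamps, replace spent desiccant and look for a loose air line.

Once pulls are consistent, shorten the taper by lowering velocity about 5 units at a time, then increasing air pressure if needed. Aim for roughly 5 to 7 mm. Keep the heat near the ramp value, because going much lower can break the glass and damage the filament. Open the tips to about 1 µm by brushing them against a coverslip edge under oil, and try a few worms.

When it works, pull next week's supply and store it covered. If pairs remain unequal, contact technical support this week with your model, ramp value, program and needle photos, as the cable tension may need adjusting. Needles from a neighbouring lab's puller would cover you meanwhile.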